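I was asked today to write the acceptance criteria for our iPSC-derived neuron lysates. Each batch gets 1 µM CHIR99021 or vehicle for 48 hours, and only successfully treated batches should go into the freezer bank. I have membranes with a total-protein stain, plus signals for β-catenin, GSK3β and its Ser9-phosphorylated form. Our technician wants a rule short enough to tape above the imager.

What can I expect to stay constant? I can't count on GSK3β, because this inhibitor can reduce the protein itself, as it does in SH-SY5Y after 24 hours at 10 µM. I'll write "GSK3β may fall" into the rule, without requiring a fall in our neurons. A shrinking total would also inflate phospho/total with no added phosphoprotein, so I'll only record those signals. For each target, I'll calculate treated band/stain divided by vehicle band/stain. Passing will mean comparable staining and a β-catenin rise beyond vehicle variation, with the cutoff set from independent pilot batches.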